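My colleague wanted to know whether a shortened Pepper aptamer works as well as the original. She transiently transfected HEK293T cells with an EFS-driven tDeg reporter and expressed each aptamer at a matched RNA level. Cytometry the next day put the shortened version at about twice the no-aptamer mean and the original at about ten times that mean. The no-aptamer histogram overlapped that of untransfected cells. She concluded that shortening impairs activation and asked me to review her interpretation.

Blaming EFS for the twofold response would wrongly excuse a poor aptamer and prompt needless recloning. That promoter causes trouble when reporter synthesis outpaces degradation, leaving cells bright even without Pepper. Her no-aptamer cells match untransfected cells, so free reporter is being cleared adequately, and the original aptamer confirms that there is ample room to respond. Her reading stands. She should keep the construct, divide each aptamer's mean by the no-aptamer mean, state whether she subtracted autofluorescence, and report that the shortened version activates less well.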